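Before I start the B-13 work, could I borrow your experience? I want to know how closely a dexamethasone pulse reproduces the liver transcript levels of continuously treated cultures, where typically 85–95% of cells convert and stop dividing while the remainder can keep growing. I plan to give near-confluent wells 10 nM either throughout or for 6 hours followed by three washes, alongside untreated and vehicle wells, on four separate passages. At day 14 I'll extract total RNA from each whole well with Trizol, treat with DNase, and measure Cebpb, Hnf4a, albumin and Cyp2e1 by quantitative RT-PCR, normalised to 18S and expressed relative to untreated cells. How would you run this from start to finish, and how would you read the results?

The unconverted cells are what I'd think about first, since they can keep dividing and dilute the liver transcripts. Starting near confluence limits that expansion, though, and your question concerns the transcript levels of the culture. If a pulse leaves more cells unconverted, the resulting shortfall is part of the answer. Whole-well RNA is therefore the right measurement.

I'd seed all four conditions together at each passage, match the vehicle concentration, and give every well the same three washes at six hours, returning dexamethasone only to the continuous wells. Feed every two to three days and photograph before harvesting on day 14. Extract, treat with DNase, check RNA quality and reverse-transcribe equal amounts with random primers, since 18S lacks a poly(A) tail. Include no-RT and no-template controls, confirm primer efficiencies, and dilute the cDNA enough to bring 18S into range.

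Analyse ΔCt values paired by passage, so n is four. Vehicle should resemble untreated, and continuous treatment should induce all four genes. Plot fold changes over untreated, but calculate the pulse-to-continuous ratio directly, because baseline albumin and Cyp2e1 may be barely detectable.

Ratios near one with reasonably tight confidence intervals mean the pulse reproduces continuous treatment. Consistently lower ratios mean it achieves that fraction of the culture's expression. If Cebpb and Hnf4a match while albumin and Cyp2e1 lag, the pulse sustains the regulators but only partly reproduces the mature liver programme.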